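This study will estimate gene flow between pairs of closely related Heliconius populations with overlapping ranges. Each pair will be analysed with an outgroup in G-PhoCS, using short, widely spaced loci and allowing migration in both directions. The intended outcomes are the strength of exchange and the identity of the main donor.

Every pair will receive three runs differing only in seed, because amount and direction vary between runs in such data once Nm passes approximately 1. Runs will be converted individually, both ways, as Nm = M × θ / 4, using the scaled migration rate and the recipient's scaled size. Concordant estimates under that threshold will be presented with credible intervals. Above it, naming a donor will additionally require simulations of our design that recover unidirectional flow and show no false asymmetry. Remaining high-migration pairs will be classed as having high gene flow of undetermined direction and exact magnitude.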